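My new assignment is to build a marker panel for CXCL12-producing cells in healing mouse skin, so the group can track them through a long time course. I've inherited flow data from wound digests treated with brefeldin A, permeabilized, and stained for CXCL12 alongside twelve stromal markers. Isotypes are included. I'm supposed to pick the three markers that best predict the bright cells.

Those markers might just predict which cells catch CXCL12. Permeabilized staining includes chemokine stuck outside, regardless of brefeldin A or a clean isotype. I first need a matched aliquot stained cold and intact, then fixed and permeabilized. After removing each tube's background, I'll estimate internal signal as total minus surface for every candidate subset, then sort them for Cxcl12 qPCR. I'll build the panel around subsets where the two agree. I don't know whether capture is substantial in wounds, but the surface tube will tell me.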